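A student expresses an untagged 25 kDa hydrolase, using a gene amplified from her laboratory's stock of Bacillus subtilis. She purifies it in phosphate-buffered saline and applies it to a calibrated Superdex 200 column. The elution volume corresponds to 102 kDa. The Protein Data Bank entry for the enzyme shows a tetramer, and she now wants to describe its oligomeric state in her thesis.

Two agreeing clues do not establish this stoichiometry. Columns sort by hydrodynamic size and dilute their samples, allowing six subunits to masquerade as four. Moreover, laboratory stocks can differ by a cysteine that reorganises the complex. She should sequence her clone, compare it with the crystallised variant, and look for linked chains on reducing and non-reducing gels. Above all, she should obtain shape-independent masses over a dilution series, for example by native mass spectrometry, adding a DTT comparison if links appear. Those masses, with their conditions, take precedence over the deposited entry.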